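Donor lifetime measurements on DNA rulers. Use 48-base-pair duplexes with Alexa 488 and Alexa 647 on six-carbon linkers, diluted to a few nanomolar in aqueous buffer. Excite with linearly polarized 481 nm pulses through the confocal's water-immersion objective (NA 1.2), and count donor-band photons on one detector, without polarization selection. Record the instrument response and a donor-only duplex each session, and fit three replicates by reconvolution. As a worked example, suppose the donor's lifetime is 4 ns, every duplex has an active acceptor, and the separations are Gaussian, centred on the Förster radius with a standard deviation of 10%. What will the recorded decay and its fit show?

Let's start with what the molecules emit. At the Förster radius, transfer halves the donor lifetime from 4 ns to 2 ns. One standard deviation closer gives about 1.4 ns, and one further away gives about 2.6 ns. If separations persist during emission, we record a mixture of these decays, convolved with the instrument response.

Now suppose our fit came out wrong although the instrument response and replicates looked fine. What could they all miss? Polarized pulses select aligned dyes, and without magic-angle detection their rotation changes the fraction of light we collect. Collecting both transverse polarizations multiplies the decay by roughly one plus half the anisotropy, and our high aperture reduces that further. We might have roughly 10 to 15% extra signal at the very start, but Alexa 488 on a flexible linker loses most of its anisotropy within a few hundred picoseconds. The slower remainder should contribute only a few percent.

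To change our overall reading, we would need a large anisotropy decaying over nanoseconds, which is unlikely for this dye and tether. We should expect a lifetime bias of roughly a few percent, and the sixth-power dependence makes the mean distance error smaller still. The width is more sensitive, since a fast component can resemble extra short distances. However, the donor-only duplex carries essentially the same rotational term, so using its measured decay shape in the model largely accounts for it.

We should therefore see a nearly single-exponential donor-only decay at 4 ns, and a faster, mildly curved semilogarithmic decay with the acceptor. Its amplitude-weighted lifetime will be about 2 ns, corresponding to about 50% transfer. With good counts, a single exponential will give roughly 2.1 ns with systematic residuals, while a Gaussian distance fit should recover a centre near the Förster radius and a width near 10%.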